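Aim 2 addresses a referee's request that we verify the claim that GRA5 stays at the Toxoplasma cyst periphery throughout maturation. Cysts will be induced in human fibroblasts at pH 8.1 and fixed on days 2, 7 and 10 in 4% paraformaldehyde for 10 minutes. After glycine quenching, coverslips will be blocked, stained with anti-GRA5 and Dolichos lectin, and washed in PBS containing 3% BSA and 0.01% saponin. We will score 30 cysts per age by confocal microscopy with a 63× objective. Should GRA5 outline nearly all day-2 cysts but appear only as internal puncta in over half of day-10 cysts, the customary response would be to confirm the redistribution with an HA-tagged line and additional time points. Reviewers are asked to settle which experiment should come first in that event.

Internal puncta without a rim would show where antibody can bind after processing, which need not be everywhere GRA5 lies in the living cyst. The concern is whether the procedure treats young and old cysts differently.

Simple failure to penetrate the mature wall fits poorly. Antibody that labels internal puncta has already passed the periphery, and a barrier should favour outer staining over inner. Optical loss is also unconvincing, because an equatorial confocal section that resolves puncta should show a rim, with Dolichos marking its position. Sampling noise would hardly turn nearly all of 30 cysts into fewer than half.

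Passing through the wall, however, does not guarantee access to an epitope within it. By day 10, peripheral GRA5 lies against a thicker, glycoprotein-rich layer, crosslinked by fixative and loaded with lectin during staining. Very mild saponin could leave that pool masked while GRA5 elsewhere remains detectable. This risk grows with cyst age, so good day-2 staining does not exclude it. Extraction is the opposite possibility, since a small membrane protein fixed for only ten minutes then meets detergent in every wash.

The surviving day-2 rim is no better a control for extraction than for masking, because the membrane holding GRA5 may itself change with age. An HA tag would wash out with the protein, and extra time points would merely date the loss. The two artefacts also call for opposite remedies. Stronger detergent might uncover an epitope but could worsen extraction, so a rim still missing afterwards would settle nothing.

Reasoning cannot say whether either actually occurs. Limited experimental evidence indicates that even 0.01% saponin, left in the buffers, can strip GRA5 from the mature periphery, whereas a brief exposure preserves it.

The first experiment should therefore compare the present protocol with a single 10-minute pulse of 0.01% saponin, followed by detergent-free blocking, staining and washing. It should use identically fixed sister coverslips at all three ages, scoring 30 cysts per condition. Lectin should follow the antibodies in both arms so that it cannot compete. Cysts should be found by transmitted light, because in practice the pulse leaves day-2 walls unstained by Dolichos, and the continuous arm must show those walls.

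A day-10 rim restored by the pulse would indicate extraction and support the original claim. Its continued absence would leave masking and real relocation to be distinguished.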